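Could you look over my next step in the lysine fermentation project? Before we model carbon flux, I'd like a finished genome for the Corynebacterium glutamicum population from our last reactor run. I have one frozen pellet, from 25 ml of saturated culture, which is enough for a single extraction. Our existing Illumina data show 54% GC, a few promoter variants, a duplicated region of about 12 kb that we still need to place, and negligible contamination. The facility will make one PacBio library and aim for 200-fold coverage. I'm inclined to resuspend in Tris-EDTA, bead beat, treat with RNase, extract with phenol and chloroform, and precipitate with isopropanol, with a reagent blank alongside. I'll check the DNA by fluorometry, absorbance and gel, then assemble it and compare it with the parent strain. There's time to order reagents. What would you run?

Your pellet should hold far more DNA than one library needs, probably tens of micrograms or more, and 200-fold coverage of a 3.3 Mb genome is ample. What you could run short of is long molecules. Placing a dispersed 12 kb copy requires reads that reach unique sequence at both ends, and spanning a tandem pair takes more than 24 kb. Bead beating risks leaving most fragments around or below the repeat length. You could then have excellent yield and purity, yet an assembly that still collapses the duplication, and doubling the coverage would help little.

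Gentler lysis has its own risk, because the mycolic acid layer makes Corynebacterium resistant to lysozyme, especially in stationary phase. However, you can afford to lose much of the yield, and longer digestion costs only time. Regrowing from the pellet would be a poor fallback, since it could shift the population you want to describe.

The other concerns look minor. A GC content of 54% is easy for PacBio, contamination is negligible, and your Illumina reads can confirm the promoter variants. RNase treatment, organic extraction and your purity checks should deal with carryover.

I would replace bead beating with enzymatic lysis, rehearsing it first on a frozen, saturated pellet of the parent strain. Start with 20 mg/ml lysozyme plus about 100 U/ml mutanolysin in Tris-EDTA at 37°C for three hours, followed by 1% SDS and proteinase K at 55°C until the suspension clears, extending the digestion if needed. Continue with your cleanup and blank, mixing by inversion and using wide-bore tips. Commit the reactor pellet once the rehearsal gives the facility's required mass, mostly above 40 kb by pulsed-field sizing. Then ask the facility to preserve that length by aiming for inserts of about 20 kb with a tail beyond 25 kb.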